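Skimming the yeast peroxisome work, I'd have assumed that normal protein import means a mutated transport motif does nothing. In fact the reusable carrier, Pex7, is so plentiful that delivery survives the fault. The defect appears once the carrier is made scarce.

Worms offer something similar. Mutants that release very little neurotransmitter can reach normal muscle calcium peaks, probably because the muscle grows more excitable, yet they fade early under prolonged stimulation. In both cases the endpoint asks less than the healthy machinery can supply.

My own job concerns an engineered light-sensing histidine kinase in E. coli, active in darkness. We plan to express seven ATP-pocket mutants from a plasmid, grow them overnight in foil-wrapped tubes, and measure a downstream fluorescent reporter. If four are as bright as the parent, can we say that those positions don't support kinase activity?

Here too I'd be vouching for a mechanism from its final product, which may be maximal long before the mechanism is. The kinase corresponds to import or release, and fluorescence to the delivered cargo or calcium peak. I suspect that weak mutants could look bright, and we'd write off important positions. Lowering expression, as in yeast, might help, but I can't count on it here.

Since a kinase can lose much of its activity without its reporter moving, that claim needs autophosphorylation measured directly. Westerns and extra cultures won't substitute. I'll purify the four, the parent and a phosphoacceptor-histidine-to-alanine control, label equal amounts with [γ-32P]ATP in darkness, and compare early, linear rates in three repeats. Only a normal rate will let me call a position unimportant under these conditions.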